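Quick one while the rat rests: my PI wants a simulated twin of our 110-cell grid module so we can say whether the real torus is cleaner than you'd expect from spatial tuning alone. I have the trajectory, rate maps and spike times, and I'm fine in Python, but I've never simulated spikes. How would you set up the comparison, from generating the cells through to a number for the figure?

I'd simulate each cell as an independent Poisson process driven by its own rate map along the real trajectory, then run real and simulated spikes through an identical pipeline twice: with the 15,000 most active movement vectors, and with 15,000 random ones. In open-field data, the first rule tends to favor the recording and the second the twin, so either alone can decide the winner. High activity probably marks reliable oscillation peaks in real cells, but chance spikes in Poisson cells.

Use maps with 2 to 3 cm bins and light smoothing, filling any unvisited bins. Interpolate position to 10 ms steps, look up each cell's rate, and rescale so that its expected spike count matches the real one. Then counts = rng.poisson(rate_hz * 0.01) gives you the spikes. Generate at least 200 populations, and keep the speed filter, temporal smoothing, PCA and downsampling fixed. First check that one twin reproduces the real field sizes and spatial information, because oversmoothed maps weaken the twin and flatter your data.

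Add an oscillating twin as a control. Multiply all rates by one shared, rectified sum of cosines, scaled to average one, at your spike spectra's peaks (typically near 4 and 8 Hz), or by the real population's normalized activity over time. It should respond to selection as the recording does.

For the number, I'd use the second-longest H1 lifetime minus the third-longest, divided by the second-longest. It approaches one when two loops stand clear of the noise. Report the equivalent gap between the first and second H2 bars alongside it, check that the long bars coexist, and choose your primary score before looking. Plot both kinds of twin as histograms with the real value marked, one panel per rule. The one-sided p-value is (1 + the number of twins scoring at least as high) / (1 + the number of twins). Random selection and downsampling add noise, so take the median over the same 20 or so seeds for every dataset.

Expect the twins to make a torus too, since periodic tuning is enough for that. If the ranking reverses between rules, report that reversal as the result.

If the real data win under both rules, that suggests coordination beyond the measured maps, but tracking error or slow grid drift can also blur the maps while sparing the real torus. Compare maps from the two halves of the session, and if they have shifted, build the twins from each half separately before claiming anything about network dynamics.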